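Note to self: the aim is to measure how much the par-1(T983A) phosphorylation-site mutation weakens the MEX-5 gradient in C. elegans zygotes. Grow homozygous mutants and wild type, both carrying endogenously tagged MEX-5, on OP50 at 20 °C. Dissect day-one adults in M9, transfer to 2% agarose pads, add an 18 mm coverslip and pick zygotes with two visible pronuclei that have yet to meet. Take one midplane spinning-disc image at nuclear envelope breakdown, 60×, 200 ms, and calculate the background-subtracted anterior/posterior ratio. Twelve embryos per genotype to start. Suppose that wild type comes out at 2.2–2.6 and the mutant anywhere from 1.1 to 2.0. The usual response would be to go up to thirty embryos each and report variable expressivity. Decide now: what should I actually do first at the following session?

Measurement noise is a poor explanation for the spread, because the same optics and analysis hold wild type between 2.2 and 2.6. Imaging at nuclear envelope breakdown fixes the stage, so slower gradient formation would be part of the phenotype. Swapping anterior and posterior would invert ratios rather than spread them from 1.1 to 2.0, and a single 200 ms exposure leaves no opportunity for cumulative light damage. M9 is also unlikely to be responsible, since zygotes with visible pronuclei have normally completed their permeability barrier.

The eggshell does not prevent deformation, however. From mounting until imaging, the zygote is pressed between agarose and glass, during the very minutes when cortical flow, PAR domains and the MEX-5 gradient develop. The squeeze varies with pad thickness, liquid volume and nearby carcasses. Wild type tolerates this because its polarity mechanisms reinforce one another. T983A removes the site through which PKC-3 excludes PAR-1 from the anterior, so the mutant must build its gradient with less of that reinforcement and could be sensitive to changes in shape and flow that wild type absorbs. The tight control therefore does not clear the mount.

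This is a risk rather than a diagnosis, since a weakened polarity system could equally well be variable on its own. But thirty embryos mounted the same way would reproduce the spread in either case, and any contribution from compression would bias the effect size that the experiment is meant to measure.

The following session should start by comparing the usual pad with an uncompressed mount, using spacers of about 45 µm for embryos typically 30 µm thick. Alternate the mounts for both genotypes, aiming initially for about a dozen mutants in each, and compare each mutant group with wild type mounted the same way. If the mutant values tighten or shift without compression, collect the final data that way. If they do not, expand to thirty and report variable expressivity. Confidence is fairly high that this comparison should come first, although its outcome is open.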